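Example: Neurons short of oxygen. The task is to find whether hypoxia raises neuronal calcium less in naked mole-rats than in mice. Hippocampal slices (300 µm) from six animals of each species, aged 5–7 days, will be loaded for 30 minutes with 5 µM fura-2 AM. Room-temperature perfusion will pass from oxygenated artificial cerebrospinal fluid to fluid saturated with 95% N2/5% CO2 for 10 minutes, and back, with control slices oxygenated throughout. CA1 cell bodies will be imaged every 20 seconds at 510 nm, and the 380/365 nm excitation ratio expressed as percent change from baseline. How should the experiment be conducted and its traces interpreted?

Conduct the experiment as planned, and read a fall in the 380/365 ratio as a rise in calcium. A smaller fall in mole-rats than in mice would support a smaller calcium response to hypoxia.

Allow about 30 minutes after loading for de-esterification, record a stable baseline, and keep flow and imaging settings the same for both species. Subtract background at each wavelength in every frame. Compare the change at the end of hypoxia and during recovery with the oxygenated controls, averaging cells and slices so that the sample size is six animals per species.

Calcium binding reduces fluorescence excited at 380 nm, whereas 365 nm is near the isosbestic point and serves as a reference for dye content, bleaching and swelling.

NADH also fluoresces under ultraviolet light and accumulates in hypoxia, so could it imitate the response? It would have to supply a substantial share of the light. Neurons this young load well, fura-2 is roughly tens of times brighter per molecule, and 510 nm lies beyond NADH's emission peak near 460 nm. As a rough illustration, autofluorescence making up a tenth of the signal and rising by 30% would add 3%. Since it adds to both channels, the ratio would move by only about 1%, even before background subtraction. A substantial calcium rise shifts it by ten percent or more, so the traces can be compared as calcium responses.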